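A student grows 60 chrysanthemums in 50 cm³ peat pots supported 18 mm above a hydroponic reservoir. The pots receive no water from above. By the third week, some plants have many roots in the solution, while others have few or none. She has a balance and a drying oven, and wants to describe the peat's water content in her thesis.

Question 1. How do the moisture levels in such pots arise?

Peat initially loses water to the air and the plant, sometimes dropping below 30% by volume. Once roots span the gap, as few as three may stick together, forming narrow channels that draw solution up. That pot can then stay above 70%, while its unconnected neighbour remains dry.

Question 2. What should she measure, and why is one average inadequate?

An average would blur those extremes. After recording gap and pot height, she should view the roots undisturbed, because lifting can bundle them. She should sort pots into unconnected, separate-root and wet-bundle classes, then oven-dry samples of each. Percent water is 100 × grams lost / 50. Her thesis should give each class's frequency and moisture, with freshly transplanted pots sampled for comparison.

Question 3. Can she assume that all well-rooted pots end up wet?

She cannot, because plentiful roots do not always join, and the evidence for these figures is sparse. She can test the explanation by teasing several bundles apart and checking whether those pots dry relative to intact ones.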